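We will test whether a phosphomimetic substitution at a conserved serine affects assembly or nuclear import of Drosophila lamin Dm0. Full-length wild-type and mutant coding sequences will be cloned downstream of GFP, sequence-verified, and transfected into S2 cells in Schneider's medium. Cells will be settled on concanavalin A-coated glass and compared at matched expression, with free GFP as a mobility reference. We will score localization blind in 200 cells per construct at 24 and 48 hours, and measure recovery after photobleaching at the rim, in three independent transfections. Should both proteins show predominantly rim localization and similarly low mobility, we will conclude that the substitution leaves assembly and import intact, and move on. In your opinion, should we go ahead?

Your conclusion depends on whether a defective lamin could still sit at the rim and recover slowly, so I considered what else might put it there.

Concanavalin A flattens S2 cells and can hinder division, but it acts at the cell surface and should not block nuclear pores in intact cells. GFP lies beside the head domain needed for polymerization and could perturb it, although a stable wild-type rim would offer some reassurance. Placing it at the amino terminus also preserves the carboxy-terminal CaaX motif.

That motif, however, is farnesylated, giving Dm0 an affinity for the nuclear membrane that does not require polymerization. S2 cells also contain an endogenous Dm0 lamina, whose subunits and binding partners can capture a mutant that assembles poorly by itself. Together these could produce rim localization and low mobility despite a real defect. Matching expression does not remove either effect, and free GFP only shows how an unanchored protein moves.

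Import has a separate blind spot. Lamins are long-lived, so even a severalfold slower import rate could give a normal rim by 24 hours. Dividing cells also let protein reach the nucleus when the envelope opens at mitosis. Your endpoints would reveal a severe block, but could easily miss a partial one.

I am fairly confident that a match would risk false reassurance, so I would make two additions before moving on. First, compare wild-type and mutant with the CaaX cysteine changed to serine, in cells depleted of endogenous Dm0 by RNAi against its untranslated regions, using mobility and salt extraction to assess assembly. Second, express the constructs from an inducible promoter and follow nuclear accumulation over the first hours in cells that have not divided. Without these, I would conclude only that the mutant can reach and stably associate with an existing lamina.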